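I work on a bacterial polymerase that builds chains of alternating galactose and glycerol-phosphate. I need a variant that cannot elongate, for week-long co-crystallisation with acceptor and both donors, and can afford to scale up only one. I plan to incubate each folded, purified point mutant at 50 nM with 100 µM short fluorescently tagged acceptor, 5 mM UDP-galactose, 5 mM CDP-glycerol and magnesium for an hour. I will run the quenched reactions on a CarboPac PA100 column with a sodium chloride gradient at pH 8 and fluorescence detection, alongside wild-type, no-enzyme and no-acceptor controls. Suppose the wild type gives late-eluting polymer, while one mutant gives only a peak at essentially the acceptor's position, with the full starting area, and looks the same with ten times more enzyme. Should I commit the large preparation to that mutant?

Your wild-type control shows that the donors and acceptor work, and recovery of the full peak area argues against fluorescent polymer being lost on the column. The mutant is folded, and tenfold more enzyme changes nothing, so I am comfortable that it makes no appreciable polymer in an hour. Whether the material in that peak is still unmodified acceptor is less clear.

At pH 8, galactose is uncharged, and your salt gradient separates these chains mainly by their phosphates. One would expect each repeat to delay elution, but a small amount of experimental evidence indicates that this fails for short ones. Galactose brings the peak forward by about as much as glycerol-phosphate holds it back. Either transfer alone is visible, yet an acceptor with several complete repeats can elute almost where it started. The extent of that cancellation cannot be predicted for your acceptor, so it needs a direct measurement of length.

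A weakened polymerase that spreads a few repeats across many acceptors could thus give your trace, with all the fluorescence recovered. Tenfold more enzyme might only make slightly longer chains that still overlap. Such a mutant would fill your drops with mixed products over a week.

Do not commit the preparation yet. Incubate a little of your existing protein with acceptor and both donors for a week, as near crystallisation concentrations as you can manage. Examine it by mass spectrometry alongside a no-enzyme sample, looking for steps of about 316 daltons per repeat, with or without an extra 162 or 154 from a single transfer. Choose this mutant if no repeats have been added, and otherwise keep screening by mass.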